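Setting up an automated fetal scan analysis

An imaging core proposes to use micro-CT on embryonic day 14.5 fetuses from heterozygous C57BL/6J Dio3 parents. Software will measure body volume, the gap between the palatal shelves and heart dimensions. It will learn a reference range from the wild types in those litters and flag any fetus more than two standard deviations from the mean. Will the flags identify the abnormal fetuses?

For a measurement x, the software computes z = (x − m)/s, where m and s are the reference mean and standard deviation.

Let the normal mean be N. If every intercross fetus is shifted by d, then m = N + d. A null with an additional genotype effect g averages N + d + g, so its expected score is g/s. The shared shift has disappeared. Malformed reference fetuses can also inflate s, shrinking scores further.

This reference really is affected. At this age, C57BL/6J Dio3 intercross fetuses are underweight regardless of genotype, and palate and heart defects occur in some wild types. The cause is unresolved, but the arithmetic holds whatever it is.

Recovering d requires a separate estimate of N:

1. For every age scanned, breed concurrent wild-type × wild-type litters from the same colony, matching parental age and parity.
2. Scan them identically, and calculate m and s from these fetuses alone.
3. Score each intercross genotype against that range, including the wild types.
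4. Retain sibling comparisons to estimate g.

Train the software on offspring of wild-type parents, and treat wild-type littermates as a test group.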